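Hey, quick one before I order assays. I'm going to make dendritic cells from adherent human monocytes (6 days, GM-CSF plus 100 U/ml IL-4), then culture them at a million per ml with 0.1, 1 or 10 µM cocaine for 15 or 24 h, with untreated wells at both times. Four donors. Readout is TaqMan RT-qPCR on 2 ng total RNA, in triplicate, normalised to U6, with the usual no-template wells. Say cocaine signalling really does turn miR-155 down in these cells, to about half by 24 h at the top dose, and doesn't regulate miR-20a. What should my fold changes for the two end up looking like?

Let's write down what we're dividing: each microRNA over U6 in a treated well, over the same ratio in that donor's untreated well at the same time. Donor baseline, IL-4 exposure and drift during culture are shared. Differences in reverse transcription efficiency between assays also cancel, because each assay is compared with itself. So we need something that changes only in the cocaine wells.

Could that be injury? Dying cells can lose different small RNAs at different rates, which wouldn't cancel. But direct cocaine toxicity in culture generally takes hundreds of micromolar to millimolar concentrations, and we stop at 10 µM for a day. Simply losing some cells wouldn't matter much either, since we load equal RNA. To fake or erase a twofold change, we'd need substantial damage that affected miR-155 differently from U6, and that is unlikely at these doses.

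What about U6 itself? It's a nuclear RNA made and processed differently from microRNAs, so we are assuming that cocaine leaves it alone. It would have to move by a full cycle to mimic or cancel our effect, and we have no particular reason to expect that. We'd also see it, because raw U6 Ct would shift at equal input and miR-20a would appear to move. Meanwhile, 2 ng is within the normal range for these assays, so both targets should be comfortably measurable.

We should therefore get a miR-155 fold change of about 0.5 at 10 µM and 24 h, a ΔΔCt of about +1 against the time-matched control. Lower doses and 15 h will probably fall between 0.5 and 1, though your supposition doesn't fix their values. For miR-20a we expect about 1 throughout, with rough scatter of 0.8 to 1.2. Go ahead and order the assays.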